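Anyone hunting for nucleotide-binding proteins in cell extracts might suppose that wells below the scoring threshold hold nothing useful. Yet selective binders of the signal pppGpp can land there, probably obscured by other proteins that catch the probe, and follow-up confined to hits never reaches them.

Fly workers similarly discard transposon excision lines whose PCR band looks normal, although such a line can lack detectable protein, possibly from a small lesion farther away. Each screen demands a property that some real positives lack.

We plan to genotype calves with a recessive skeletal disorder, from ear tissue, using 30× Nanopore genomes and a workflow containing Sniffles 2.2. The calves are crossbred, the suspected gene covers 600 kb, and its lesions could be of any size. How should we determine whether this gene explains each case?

This workflow likewise rejects candidates before we see them. Its scoring threshold is a required depth change for events above 50 kb. In human samples, defaults can keep one deletion and lose a larger one on the other allele. Cattle may fare likewise, and we would wrongly dismiss the gene because affected calves looked like carriers. As with the flies, an independent readout is needed for every animal.

1. Plot binned depth across the gene and a few megabases each way. Until then, one call means undetermined.
2. Repeat calling with `--long-del-coverage 1.5`, requiring depth and junction support for new deletions.
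3. Find large gains by depth, because tuning and realignment can both fail.
4. Call small variants too, and phase any two heterozygous variants before attributing the disorder to them.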